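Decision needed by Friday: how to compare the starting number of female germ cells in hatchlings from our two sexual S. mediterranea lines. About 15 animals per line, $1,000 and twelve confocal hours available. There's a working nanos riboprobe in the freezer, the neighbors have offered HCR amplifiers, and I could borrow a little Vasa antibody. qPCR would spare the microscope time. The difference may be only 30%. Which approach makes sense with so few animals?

I'd pair your nanos riboprobe with a piwi-1 probe for whole-mount FISH and count double-positive cells. In new hatchlings, many nanos-positive cells in the ovarian region lack piwi-1 and are probably somatic. They can more than double your count, hiding or mimicking a 30% difference. Don't substitute klf4l, which misses many female germ cells.

Score ventrally, beside and just behind the brain, since dorsolateral cells are male. First confirm on spare hatchlings that female cells are identifiable and that nearby neoblasts and male germ cells show clear piwi-1. If staining is good but female cells are scarce, try a slightly later stage.

Match age and feeding, stain both lines together with DAPI, and record body length. Sample across egg capsules, since siblings aren't fully independent. Image just the ovarian region at 40× with 1 µm steps. At 15 minutes each, 30 animals take 7.5 hours, leaving room for the pilot. Neoblasts also express piwi-1, so require both signals around one nucleus in single sections. Count blind and sum both sides to give one value per animal.

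With 15 per line, you have roughly 80% power to detect a 30% difference if the standard deviation is about 28% of the mean. Report the confidence interval, because noisier counts could leave the result inconclusive.

HCR is the fallback if tyramide signal blurs neighboring cells, though you'd need to buy probes for both genes matching the amplifiers. I'd skip Vasa, which can also label neoblasts, and qPCR, which cannot separate female from male cells or cell number from expression level.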